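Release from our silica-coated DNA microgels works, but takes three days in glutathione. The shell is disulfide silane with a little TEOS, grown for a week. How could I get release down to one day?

My first move would be to grow a thinner shell. Stop the coating at two or three days instead of seven, since a week gives glutathione more material to cut through and a more condensed network to penetrate. Pull aliquots on days one, two and four, and keep the earliest that still protects your DNA.

Before making new particles, check the release medium. Glutathione acidifies weak buffers, and the reactive form is the thiolate, so low pH slows cleavage sharply. It also oxidizes in air. Make it fresh at 10 mM, adjust to pH 7.4 after dissolving, mix at 37 °C and replace it every eight to twelve hours.

If release is still slow, omit the TEOS. It adds crosslinks that glutathione cannot cleave, and it may outpace the bulkier disulfide silane, making up more of the shell than the feed suggests. This varies between systems and may matter less with so little present, so check a TEOS-free batch against your usual one. If that shell is leaky, raise the disulfide silane dose.

To find the bottleneck quickly, split an existing batch between your usual medium, fresh neutralized glutathione, 10 mM DTT and buffer alone, then measure supernatant DNA at 2, 8 and 24 hours. If fresh glutathione is fast, you are done. If even DTT is slow, change the shell.

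If the conditions needn't be physiological, glutathione at pH 8 to 8.5 or neutralized TCEP is the easiest fallback. Repeat your nuclease challenge on any new shell, since faster release can cost protection.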